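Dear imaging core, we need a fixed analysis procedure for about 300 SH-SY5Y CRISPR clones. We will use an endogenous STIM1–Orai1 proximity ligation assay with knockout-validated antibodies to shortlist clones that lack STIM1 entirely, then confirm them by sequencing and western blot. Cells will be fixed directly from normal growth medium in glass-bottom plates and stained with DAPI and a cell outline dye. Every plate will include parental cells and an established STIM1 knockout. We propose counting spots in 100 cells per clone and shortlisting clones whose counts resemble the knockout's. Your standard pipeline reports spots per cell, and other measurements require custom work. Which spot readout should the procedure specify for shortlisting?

We are looking for complete loss of one partner, so we need only distinguish some signal from background. A clone without STIM1 cannot make a specific ligation product, and the established knockout shows us what the antibodies, probes and glass contribute on their own. Spot size or brightness might help us describe clustering, but neither is a more direct test of absence than the count.

The growth medium deserves the most thought, because it also keeps calcium stores full, and STIM1 engages Orai1 mainly after they empty. Could our parental cells look like knockouts? The assay needs only proximity within a few tens of nanometers, so basal engagement and chance encounters near the plasma membrane should give some STIM1-dependent spots, and averaging 100 cells helps resolve a modest difference. Thapsigargin might widen the gap, but it adds a timed treatment across 300 clones and crowds signal into puncta that can merge, though results on this differ between labs. Our existing controls will show whether the resting gap is adequate.

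DAPI and the outline dye could leak into the spot channel or shift cell boundaries, but the controls receive the same stains. SH-SY5Y cells clump and clones differ in size, which will move counts somewhat. That is unlikely to lift a true null to parental levels, so custom area normalization would buy us little.

The Orai1 antibody makes our signal depend on a second protein, so a clone with little Orai1 could be shortlisted wrongly. So could one making a truncated STIM1 without the epitope. Both merely cost us extra confirmations, which is what the sequencing and western blots are for.

Let's specify the standard spots per cell, averaged over 100 cells, and shortlist clones resembling the knockout on the same plate. Because weak resting signal is a risk, we should score only plates where parental counts clearly exceed knockout counts. We can be fairly confident this will serve without custom measurements.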